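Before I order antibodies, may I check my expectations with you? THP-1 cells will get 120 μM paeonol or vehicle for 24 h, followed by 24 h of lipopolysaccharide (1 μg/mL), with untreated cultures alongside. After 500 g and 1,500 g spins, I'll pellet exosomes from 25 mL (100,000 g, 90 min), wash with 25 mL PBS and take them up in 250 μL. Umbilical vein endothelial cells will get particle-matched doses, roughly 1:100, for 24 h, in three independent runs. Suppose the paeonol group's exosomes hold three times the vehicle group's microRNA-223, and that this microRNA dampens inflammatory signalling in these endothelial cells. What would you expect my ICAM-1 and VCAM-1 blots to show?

I start with what the blots measure: ICAM-1 and VCAM-1 protein, largely induced through NF-κB. Resting endothelial cells have some ICAM-1 and very little VCAM-1, so a decrease needs an activating stimulus. Preparations from lipopolysaccharide-treated THP-1 cells should supply that.

Could leftover paeonol mimic protection? If roughly 100 μL remains after each spin, the wash, resuspension and dosing dilute 120 μM to about 2 nM. Even a hundredfold extra retention in membranes would leave it below the micromolar concentrations at which paeonol usually acts, so I dismiss that.

Lipopolysaccharide is harder to remove because it aggregates and associates with vesicles. Just 1% recovery would deliver roughly 10 ng/mL, enough to contribute to activation. However, both stimulated groups receive the same amount and processing, so I would expect a shared background unless particle matching requires very different volumes. A cell-free lipopolysaccharide preparation would help gauge it. If the cargo offered no protection, I would expect similarly strong bands in both groups.

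Given threefold more microRNA-223 and its assumed activity, I expect both proteins to be lowest with untreated-cell exosomes, highest with vehicle plus lipopolysaccharide exosomes, and reduced with paeonol plus lipopolysaccharide exosomes, probably without returning to baseline. I would order both antibodies. Attributing the reduction specifically to microRNA-223 would then take an inhibitor experiment.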